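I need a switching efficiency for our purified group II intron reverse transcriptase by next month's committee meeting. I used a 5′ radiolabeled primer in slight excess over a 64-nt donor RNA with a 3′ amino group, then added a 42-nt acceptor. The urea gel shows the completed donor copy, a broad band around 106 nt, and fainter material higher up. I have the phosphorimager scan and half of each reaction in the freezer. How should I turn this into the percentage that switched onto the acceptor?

Counting everything above 64 nt could overstate acceptor switching, and so could counting only the 106-nt band. The enzyme can jump to the end or interior of another donor despite the amino group, and spare primer may initiate directly at template ends. Some of these products can run just where you expect yours.

1. Rerun your sample beside no-acceptor and primer-plus-acceptor reactions, looking closely near 106 and 128 nt. Check annealing on a native gel.
2. Measure U, the completed donor band plus its short non-templated extensions, and I for each longer region. Make no length correction.
3. Most importantly, excise and sequence every longer region, using amplification that does not depend on acceptor sequence. Aim for about 100 independent reads each.
4. Find c, the fraction of reads starting with a properly primed, complete donor copy, and a, the fraction of all reads where that copy continues into acceptor.
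5. Calculate 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated, so check that the inferred donor-derived signal roughly matches the no-acceptor lane. If the reads arrive too late, present the longer-product fraction as an upper bound.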